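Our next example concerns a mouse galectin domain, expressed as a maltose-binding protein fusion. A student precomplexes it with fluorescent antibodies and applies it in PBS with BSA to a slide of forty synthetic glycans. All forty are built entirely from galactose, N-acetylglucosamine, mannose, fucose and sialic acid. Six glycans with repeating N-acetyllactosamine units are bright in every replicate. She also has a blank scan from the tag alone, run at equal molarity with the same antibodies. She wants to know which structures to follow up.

Before we answer her, let's ask whether anything besides the galectin could have chosen those spots. Maltose-binding protein is a carbohydrate binder in its own right. Offer it starch fragments or related α-glucans and it can produce very convincing hits, some of which survive even 10 mM maltose. On such a slide, you would use the tighter competitor maltotriose, at 10 mM during binding and 1 mM in the washes.

Now look again at her building blocks. Is glucose among them? It isn't, and N-acetylglucosamine, despite its name, does not make a starch fragment. There is no α-glucan here for the tag to hold, and her blank control agrees. A competing sugar would have nothing to remove.

So she keeps her buffer and analyzes the scan in the ordinary way. She subtracts local background, averages the replicates and ranks the glycans that are consistently positive. The six N-acetyllactosamine structures can be credited to the galectin, and those are the ones she should take into affinity measurements.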